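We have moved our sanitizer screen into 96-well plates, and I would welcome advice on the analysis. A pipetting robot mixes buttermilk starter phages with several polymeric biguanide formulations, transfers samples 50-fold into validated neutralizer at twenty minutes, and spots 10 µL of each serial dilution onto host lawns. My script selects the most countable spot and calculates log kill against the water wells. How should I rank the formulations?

Before ranking anything, check that titers agree across dilutions and behave sensibly over several contact times. Polymeric biguanide can bundle viable phages so that a whole bundle yields one plaque. Your script could therefore reward the formulation that clumps best, while discarding the spots that would warn you. The neutralizer control offers no protection, as it involves only quenched product.

Program transfers at 0, 2, 10, 20 and 30 minutes in three independent runs. Spot every tenfold dilution, continuing beyond the expected blank, and compute each titer as plaques × 50 ÷ (0.01 × dilution).

Have the script flag neighboring spots where the weaker departs markedly from N/11 of their combined N plaques, allowing a standard deviation of 0.29√N. Use full plates when counts are sparse. Also flag later titers that climb by more than the water wells vary.

Leave repeatedly flagged formulations unranked, with aggregation suspected, and list their highest reliable titer from twenty minutes onward as minimum survival. Rank the others by PFU reduction. Stable bundles can escape both flags, so seek electron microscopy before calling it kill.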